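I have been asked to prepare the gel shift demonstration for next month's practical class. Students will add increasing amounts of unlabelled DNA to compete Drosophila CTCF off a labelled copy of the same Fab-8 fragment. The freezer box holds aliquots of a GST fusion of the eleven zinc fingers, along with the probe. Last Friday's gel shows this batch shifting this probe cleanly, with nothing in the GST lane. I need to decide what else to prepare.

Does it matter that I have only the fingers? It would if I were sorting untested motifs into binders and non-binders, because that fragment can miss sites that full-length fly CTCF binds. A blank lane would then need retesting with the whole protein. Here, though, the only probe is one that this very batch already shifts, so there is no unknown site to overlook. I will use the existing aliquots. Each group gets free probe, GST alone, the binding reaction, a series of unlabelled Fab-8 amounts and a matching series of unrelated competitor.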